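When does a rule for recognising something stop working? Microscopists who feed nematodes a fluorescent fatty acid learn that the brightest dots are gut granules. In daf-2 larvae just entering dormancy, most are actually fat droplets, perhaps because the animals have been storing fat. Filtering out the bright dots would erase real droplets.

Cytometrists learn that CD14 identifies monocytes, and routinely remove cells that carry it. In human liver, this also removes some CD8 T cells that are unusually strong cytokine producers, so the T cell response looks too weak. Each rule was drawn from a limited range of material, and elsewhere it takes away more than its user intends.

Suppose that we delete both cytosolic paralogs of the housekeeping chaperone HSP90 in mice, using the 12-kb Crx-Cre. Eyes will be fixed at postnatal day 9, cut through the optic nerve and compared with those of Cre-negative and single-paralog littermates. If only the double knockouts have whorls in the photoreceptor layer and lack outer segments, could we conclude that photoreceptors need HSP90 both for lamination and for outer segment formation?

The promoter is our recognition rule, and gene deletion is the act of removal. Corresponding to the droplets and T cells are the retinal pigment epithelium (RPE) and parts of the brain, where this transgene is also active. We would be charging photoreceptors with the effects of a wider loss. Healthy single knockouts offer no reassurance, because the remaining paralog can protect those tissues too. Nor can we revise the selection afterwards, as we could an image filter.

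The lamination claim would not be justified. With the 219-kb BAC-Crx-Cre, which shows no detectable RPE recombination, this deletion still prevents outer segments, but layers form normally and pups escape the stunting seen with the 12-kb line. RPE loss may cause the whorls, although Cre timing or efficiency could contribute.

Use the BAC driver, verify its territory with a tdTomato reporter, and confirm HSP90 loss in stained sections. Then judge lamination by histology and nascent discs by electron microscopy, both at day 9.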